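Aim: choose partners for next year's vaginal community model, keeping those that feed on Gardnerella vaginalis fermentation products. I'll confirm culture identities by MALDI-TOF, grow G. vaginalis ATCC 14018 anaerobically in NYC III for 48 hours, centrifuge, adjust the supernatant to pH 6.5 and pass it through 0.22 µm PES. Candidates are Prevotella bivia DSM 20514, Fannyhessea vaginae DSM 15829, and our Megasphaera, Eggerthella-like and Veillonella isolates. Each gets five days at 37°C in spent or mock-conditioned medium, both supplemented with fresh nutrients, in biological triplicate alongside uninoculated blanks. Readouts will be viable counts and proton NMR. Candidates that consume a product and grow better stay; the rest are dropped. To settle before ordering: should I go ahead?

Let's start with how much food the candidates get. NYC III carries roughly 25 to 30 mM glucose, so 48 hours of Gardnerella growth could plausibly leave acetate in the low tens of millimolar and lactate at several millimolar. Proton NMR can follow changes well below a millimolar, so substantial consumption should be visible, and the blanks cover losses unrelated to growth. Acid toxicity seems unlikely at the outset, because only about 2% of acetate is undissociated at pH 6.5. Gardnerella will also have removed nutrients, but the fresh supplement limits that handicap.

The amount of food seems adequate, but is the range complete? Gardnerella can also make formate, which anaerobes with formate dehydrogenase use as an electron donor. The Eggerthella-like isolate might gain from that while gaining little from acetate or lactate. Our entire supply would depend on pyruvate formate-lyase working in ATCC 14018. Individual strains, type strains included, can lose such a function, and neither good growth nor MALDI-TOF would tell us.

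If this donor makes no formate, a true formate feeder could fail both criteria in all three replicates. We would drop it from next year's model because of a defect in the donor, when a two-day culture could have warned us.

I would therefore settle the donor first. Order another G. vaginalis isolate, for example UPII 315-A, and compare triplicate 48-hour supernatants of both strains by NMR, subtracting uninoculated medium. Then screen the candidates on a strain shown to secrete formate as well as acetate and lactate, and drop none on the basis of formate-free spent medium.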